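When you compare reducing and nonreducing immunoblots of leaf extracts to look for disulfides, be careful with any band near 50 kDa. In total Arabidopsis leaf extract probed with an antipeptide antibody to Rubisco activase, omitting reductant strengthens a signal at the position of the Rubisco large subunit (RbcL). The usual reading, that a slower band which fades with reductant is a disulfide-linked form of the target, could send you after a complex that does not exist.

The extra signal is probably nonspecific antibody binding to RbcL, the dominant leaf protein. Why omitting reductant would increase that binding is unknown. A target complex running at the same position is less likely but possible, so identify the band before interpreting it.

Split one reductant-free extract, adding 2.1 M 2-mercaptoethanol to one aliquot and an equal volume of water to the other. Run them with empty lanes between them, blot, and overlay the antibody signal on a total-protein stain. Provisionally treat a band that coincides with RbcL as background, whether it appears or merely strengthens without reductant.

If the band matters, probe a duplicate blot with an unrelated primary antibody from the same host and the same secondary. The same reductant-sensitive band there points to background. A blank duplicate leaves the question open, because cross-reaction can be particular to one antibody. The deciding control is an unreduced extract of a target knockout with equal RbcL loading. A band that persists at full strength is off-target, one that disappears depends on the target, and one that only weakens may be a mixture.

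When you need only abundance or phosphorylation, use reducing gels with 2.1 M 2-mercaptoethanol. Expect sharper bands and less signal at the RbcL position, though some may remain.

The effect occurs on gelatin-blocked PVDF with fluorescent secondary detection. Don't assume that it carries over to antibodies against other targets, other blocking or detection methods, or other species. Check first with paired lanes.

The activase isoforms, at about 43 and 46 kDa, resolve from RbcL and remain readable on nonreducing blots. The larger isoform has a real disulfide form, which runs slightly faster than its reduced form, is favored by treating leaves with oxidant, and collapses into the reduced band on reducing gels.

If a reductant-sensitive band sits on RbcL, suspect background first. Pursue disulfide partners only once the band is missing from the unreduced knockout and independently shown to contain your target.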